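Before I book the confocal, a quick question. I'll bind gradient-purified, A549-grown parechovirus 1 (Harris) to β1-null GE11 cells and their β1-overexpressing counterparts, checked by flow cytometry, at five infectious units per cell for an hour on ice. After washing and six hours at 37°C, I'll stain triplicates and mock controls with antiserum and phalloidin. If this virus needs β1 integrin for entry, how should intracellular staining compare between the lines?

If entry needs β1, I'd expect clear cytoplasmic staining in the β1-expressing cells and little or none in the null line. The hour on ice lets virus attach while endocytosis is stalled, the wash removes what hasn't bound, and warming lets the bound virus enter. Six hours gives ample time for uptake, and any new viral protein would strengthen the signal. At five infectious units per cell, a good share of the susceptible cells should be positive, although the fraction needn't match what you'd get in A549.

The null cells could still bind some virus through other surface molecules, so a little signal at their edges would fit a β1 requirement. Your phalloidin outline and confocal z-stacks will help separate that from virus inside the cell, and the mocks will set the antiserum background.

What gives me a moment's pause is that Harris is an old prototype with a long history in culture, and passage can shift receptor use. Could it behave differently from recent isolates? It could, but that would matter only if you were extending the result to those isolates. You're asking whether this virus needs β1, and both lines get the same purified stock, so its history can't create a difference between them. If it had acquired a β1-independent route, you'd see it inside the null cells too, and that would be a true answer for Harris.

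So the straightforward prediction holds, and I'd book the confocal. With identical imaging settings across the triplicates, a β1 requirement should show up as many cells with intracellular viral staining in the β1-overexpressing line, while the interiors of the β1-null cells stay close to mock.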